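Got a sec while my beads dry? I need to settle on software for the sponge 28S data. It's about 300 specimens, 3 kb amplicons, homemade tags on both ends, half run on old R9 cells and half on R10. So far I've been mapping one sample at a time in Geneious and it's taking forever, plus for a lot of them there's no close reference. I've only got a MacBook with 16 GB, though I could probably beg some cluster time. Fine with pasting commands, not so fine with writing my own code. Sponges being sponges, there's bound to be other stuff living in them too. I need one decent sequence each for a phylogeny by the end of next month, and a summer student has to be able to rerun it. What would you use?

I'd use minibar to demultiplex, then amplicon_sorter to build consensuses. Minibar handles homemade dual tags, and amplicon_sorter needs no reference and separates the sponge from its lodgers. Both run from pasted commands and should be fine on your MacBook.

Process R9 and R10 separately. Require both tags and match strictly, starting at two edits for well-separated 15-base tags, or fewer for shorter or more similar ones. Looser matching can mix specimens and spoil consensuses, especially with noisy R9 reads. The safe limit depends on your tags, so check that any unused tag combinations stay nearly empty. Filter with chopper to about Q10 for R9 and Q15 for R10. Start with 2.5 to 4 kb, checking the length histogram first, since sponge 28S varies. Around 500 reads per specimen is plenty, with more if contaminants dominate.

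BLAST every consensus, because the biggest cluster isn't necessarily the sponge. Even without a close reference, you should get hits to Porifera. Keep those supported by at least 30 reads, ideally 100 or more, and resequence thin specimens. Align with MAFFT, and make a quick IQ-TREE tree to spot misplaced specimens, including contamination from other sponges.

R9 consensuses may retain homopolymer errors, so polish them with Medaka and a matching R9 model. Save the cluster favour for that, or for super-accuracy rebasecalling, which needs an older Dorado release for R9. If amplicon_sorter gives you trouble, NGSpeciesID is a good alternative with polishing built in.

Try ten specimens first, including any with Sanger data. Then save the commands, tag sheet and exported conda environment together for your student.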